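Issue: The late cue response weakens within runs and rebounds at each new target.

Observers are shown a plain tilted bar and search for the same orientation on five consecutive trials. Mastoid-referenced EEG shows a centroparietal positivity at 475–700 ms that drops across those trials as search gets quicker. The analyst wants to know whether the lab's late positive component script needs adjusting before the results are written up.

No adjustment is needed. Scoring needs rethinking when object photographs serve as cues, because a waning frontocentral negativity can then masquerade as a growing positivity. These cues are simple bars, and the wave has the expected sign and location for a late positive component.

Keep measuring mean centroparietal voltage at 475–700 ms for each presentation, and apply the usual Greenhouse–Geisser-corrected ANOVA. Read the drop as compatible with reduced load or anticipated effort. The rebound is expected when a new target must be remembered.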